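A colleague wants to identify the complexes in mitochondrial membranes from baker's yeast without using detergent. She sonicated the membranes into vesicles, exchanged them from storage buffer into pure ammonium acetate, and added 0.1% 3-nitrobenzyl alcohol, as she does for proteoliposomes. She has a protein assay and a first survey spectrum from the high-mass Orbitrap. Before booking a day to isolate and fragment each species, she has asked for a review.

The additive is the main thing to change. Her recipe suits liposomes with up to 1,000 lipids per protein, whereas native membranes typically have 30–50. She probably needs much less supercharging to free her complexes. Meanwhile, crowded vesicles tend to aggregate, which could end the spray before she averages the roughly 2,000 microscans each fragmentation spectrum requires.

She should replace the nitrobenzyl alcohol with 5% (v/v) plain glycerol, which supercharges mildly and stabilizes membranes. I would remake the vesicles by nitrogen cavitation to avoid local heating, starting at 750 psi for 20 minutes on ice and aiming for 100–200 nm. After cleanup on a 100 kDa filter, the sample should contain the glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. Surveys can begin at −160 V desolvation, 300 °C and 5 V in the collision cell.

Support for this recipe is limited to bacterial membranes. She should therefore spray aliquots with and without glycerol at identical settings, looking for more resolved complexes and a signal that outlasts a full acquisition.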